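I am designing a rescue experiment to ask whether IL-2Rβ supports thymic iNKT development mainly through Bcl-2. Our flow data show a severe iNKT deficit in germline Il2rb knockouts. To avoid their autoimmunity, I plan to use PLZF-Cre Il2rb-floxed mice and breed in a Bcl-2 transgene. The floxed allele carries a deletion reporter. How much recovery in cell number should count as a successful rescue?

Most people would take the germline count as the baseline and ask how much of the gap the transgene closes. In your conditional mice, there will probably be no gap. PLZF-Cre deletes Il2rb late and incompletely, and deleted cells keep some receptor, so numbers, stages and subsets stay near normal. Establish the baseline before breeding in the transgene.

1. Measure reporter positivity at stages 0, 1, 2 and 3. Expect little at stage 0, followed by an increase that stops short of all cells.
2. Measure CD122 on deleted cells at each stage. Calculate (deleted intensity − background) / (stage-matched control intensity − background). This is the deciding measurement, because a germline-like deficit is predicted only when most cells lose the protein before they require it.
3. Compare deleted and undeleted cells in each thymus. A shrinking deleted share with maturation suggests selection for escapees, while a growing share suggests that deletion continues and is tolerated.
4. Stain Bcl-2 and count cells separately. Bcl-2 can fall markedly without depletion, possibly because the cells rely on Bcl-xL. Test residual signalling through cytokine-induced STAT5 phosphorylation.
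5. Include germline knockouts at four to six weeks to limit autoimmunity, and confirm intact conventional thymocyte development. Use absolute counts, since NKT2 and NKT17 percentages rise even though all three subsets shrink.
6. Attempt rescue only in a line with a measured deficit. Young germline mice are one option, although their defect alone does not prove an intrinsic role. CD4-Cre is another, but it needs validation and affects regulatory T cells.

In that line, calculate recovery as (rescued − knockout) / (control − knockout), and include transgene-only mice. The expectation of normal PLZF-Cre counts rests on one driver and one floxed allele, so let your pilot confirm it for your colony.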